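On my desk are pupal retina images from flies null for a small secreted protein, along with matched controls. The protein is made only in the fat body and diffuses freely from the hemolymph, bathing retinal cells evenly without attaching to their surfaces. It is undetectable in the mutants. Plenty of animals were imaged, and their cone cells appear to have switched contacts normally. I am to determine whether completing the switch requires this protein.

Before accepting a normal result, I should ask whether removing the protein everywhere could have concealed its influence. That happens with adhesion proteins because each cell carries its own supply. Junctions compete, and weakening all of them may preserve a balance that weakening only some would upset. For such a protein, I would want clones scored by position.

This one, however, comes from another organ and reaches all the retinal cells alike. A mutant cone cell would receive just as much as its wild-type neighbor, so eye clones would create no difference between them. The whole-animal null is the right test because it removes the supply.

I will score the images blind to genotype, at an age when control intercalation is over. For each animal, I will divide defective ommatidia by ommatidia scored, then report the difference between genotypes with a confidence interval, treating animals as the replicates. If the interval excludes a meaningful defect, I will conclude that the protein is not required to complete cone cell intercalation under these conditions.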